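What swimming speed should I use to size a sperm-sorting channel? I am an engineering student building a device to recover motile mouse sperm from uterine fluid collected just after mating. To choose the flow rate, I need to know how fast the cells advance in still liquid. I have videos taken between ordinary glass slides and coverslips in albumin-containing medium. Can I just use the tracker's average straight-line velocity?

That average is probably much too low. Even with albumin, most freshly ejaculated mouse sperm stick to glass by their heads, and trackers may count these wriggling cells as swimmers.

Film again after coating both glass faces with 0.5–1% agarose, dried and then rehydrated with warm medium. The coating is not guaranteed, so compare it with bare glass using one fresh ejaculate. Epididymal sperm rarely stick and cannot test it. Require roughly 10% attachment or less with normal beating, then average only unattached tracks. Test your device material too, since adhesion there may differ.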